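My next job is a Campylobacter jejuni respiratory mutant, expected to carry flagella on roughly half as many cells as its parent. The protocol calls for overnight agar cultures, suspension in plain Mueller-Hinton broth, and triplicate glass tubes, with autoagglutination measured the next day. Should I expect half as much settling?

That prediction assumes that output is proportional to machinery. Wherever there is spare capacity, output holds until the reserve is spent. Bloodstream trypanosomes can lose most of their mitochondrial ATPase and keep growing normally.

Flagella are probably in surplus for settling in plain broth. I could therefore get normal clearing, and mistakenly record the mutant as unaffected.

The suspension medium can decide this. Saline can hide a partial defect too, whereas Mueller-Hinton broth with 0.002% Tween-20 can reveal it, although the evidence is narrow. I will add tubes containing 10 µL of 1% Tween-20 per 5 mL at OD600 1.0, and read at 24 hours, because 48 may be too late. A partial defect should fall between the parent and an aflagellate control.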